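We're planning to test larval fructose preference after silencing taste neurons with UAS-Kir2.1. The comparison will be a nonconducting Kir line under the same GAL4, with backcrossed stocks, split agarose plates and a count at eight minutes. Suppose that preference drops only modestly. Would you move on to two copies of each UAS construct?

That would raise the dose of a construct whose effects you only ever see with its driver. Switchable tools aren't always harmless when switched off, and extra copies can strengthen their unintended effects along with the intended one. If your Kir line blunts preference independently, doubling it could make irrelevant neurons look essential.

I only suspect this for Kir and taste. The precedent is active UAS-TNT, which appears to reduce larval odor attraction without GAL4, even after backcrossing and at a dose that saturates wild type. Nobody has established why, but it makes the inactive version an inadequate control.

Before adding copies, cross both Kir lines to your background strain. Test these and your present control over a fructose series, and fix the lowest concentration where all three show similar, solid preference. Then run all four genotypes. Trust the drop only if silenced larvae fall below both driven nonconducting Kir and driverless functional Kir.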